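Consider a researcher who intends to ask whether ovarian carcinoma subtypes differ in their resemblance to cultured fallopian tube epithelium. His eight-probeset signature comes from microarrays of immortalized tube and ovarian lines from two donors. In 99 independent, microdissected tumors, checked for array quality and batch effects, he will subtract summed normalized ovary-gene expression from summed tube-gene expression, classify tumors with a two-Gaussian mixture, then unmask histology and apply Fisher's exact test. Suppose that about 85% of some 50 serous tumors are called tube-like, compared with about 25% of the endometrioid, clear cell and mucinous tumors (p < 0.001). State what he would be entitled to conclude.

The first thing I would weigh is that eight probesets from two donors could partly reflect donor or culture peculiarities. Random peculiarities would tend to blur subtype differences in independent tumors, though, and he has a gap of about 60 percentage points, obtained before histology was unmasked. The small source limits how well the signature represents tube epithelium generally, but it does not undo that association. Stromal content or batch would need to track histology strongly to produce it, which microdissection and his checks make unlikely.

The mixture model could also divide a continuous score into two artificial classes. However, a cutoff chosen without histology cannot yield 85% versus 25% unless the score distributions really differ. This matters only if he claims two discrete biological types.

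The more substantial limit is that resemblance can arise through either ancestry or differentiation acquired during tumor development. Either could produce the entire result, so it would undermine a claim about cell of origin, but his stated question concerns resemblance.

He is entitled to conclude that, on this signature, serous carcinomas resemble cultured tube epithelium, relative to cultured ovarian epithelium, much more often than the other subtypes taken together. You can describe that as consistent with a tubal origin for many serous tumors, although it does not establish where they arose or show that the three nonserous subtypes behave alike.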